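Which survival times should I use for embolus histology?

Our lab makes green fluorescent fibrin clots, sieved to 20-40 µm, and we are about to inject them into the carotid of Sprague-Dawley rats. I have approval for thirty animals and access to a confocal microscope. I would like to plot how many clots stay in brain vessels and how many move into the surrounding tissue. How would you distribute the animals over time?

Most people would start with days one, three and seven, since clots can persist that long in mice. In rats, that could leave you with nothing to count. Small fibrin clots can vanish from vessels and parenchyma alike within 24 hours, so put your effort into the first hours.

1. Run a pilot with collection immediately after injection and at 1, 3, 6 and 24 hours. These times are sensible guesses. The evidence is thin, and preparation may matter as well as species. The first group checks that your clots arrive and that their dye survives processing.

2. Mix in a known number of red polystyrene beads. Injections sometimes fail, so an empty brain is otherwise ambiguous. Exclude rats with few or no beads, and keep the dose low because beads block vessels and cause leakage themselves.

3. Give intravenous lectin before collection to mark perfused vessels, then stain sections for laminin.

4. Count both colors in the same sections. The fraction remaining is (clots/beads at time t) divided by (clots/beads immediately after injection). Fragmentation can push this estimate upward.

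5. Place the main experiment at times when enough clots remain. Classify each as within the lumen, outside the lumen but within laminin, or beyond laminin. If you find none, report how much tissue you searched and leave the proportions undefined.

Beads without clots, after a positive early control, support clearance. They cannot tell you whether the fibrin dissolved in the lumen or crossed the wall first. That takes early or live imaging, or impaired fibrinolysis.

To follow extravasation over a week, use 15-25 µm beads, about half of which should be leaving or outside by then. Do not apply that proportion to fibrin, or assume that larger or lysis-resistant clots clear as quickly as small ones.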